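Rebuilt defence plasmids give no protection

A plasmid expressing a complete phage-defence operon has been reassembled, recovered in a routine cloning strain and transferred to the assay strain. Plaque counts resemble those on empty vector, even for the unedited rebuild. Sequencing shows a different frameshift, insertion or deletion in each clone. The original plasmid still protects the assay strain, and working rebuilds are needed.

The telling detail is that the defects differ but all disable the operon, even in the unedited control. This suggests that the cloning host selects against the active system, so further screening may be wasted. Repeat the assembly and transform it directly into a strain known to keep the operon intact and protective, putting tolerance ahead of competence. Sequence whole plasmids and store verified clones there. Evidence across defence systems is sparse. If no host is established, try wild-type assemblies in several strains and compare the fractions of intact, active clones.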